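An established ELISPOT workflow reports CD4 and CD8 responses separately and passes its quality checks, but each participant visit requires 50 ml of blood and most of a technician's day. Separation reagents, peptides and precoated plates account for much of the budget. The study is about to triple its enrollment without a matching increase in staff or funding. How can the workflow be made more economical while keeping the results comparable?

If you split each sample for two depletions, one anti-CD8 separation can supply both IFN-γ assays from half the cells. Plate the unbound cells for CD4 responses and the washed CD8 cells still on their Dynabeads, where they respond to peptide about as well as CD4-depleted PBMCs without added presenting cells. Don't reverse this, because bead-bound CD4 cells can respond poorly. Scale the separation to the cells you actually plate, and keep your reporting denominator unchanged.

For further savings, run whole PBMCs at each visit, and reserve CD4 and CD8 measurements for key time points and for responders, using banked cells. That cuts beads, wells and labour together. Also separate a random sample of negatives to measure what screening misses. Intracellular cytokine staining gives both subsets from one tube, although it suits stronger responses and won't give interchangeable numbers.

Recalculate the blood volume too. Twelve wells at 250,000 cells need three million PBMCs, so 20 ml usually covers screening and a reserve. If you already use frozen cells, batch each participant's visits on full plates. If you use fresh cells, freezing needs its own validation.

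Buy peptides in one bulk lot, prepare single-use pools, and reduce mitogen wells before cutting antigen or background replicates. With 18-mers, CD8 wells need about 3 µg/ml per peptide, while CD4 wells may do better on a tenth of that, so titrate before changing doses. Coating your own plates saves money but adds labour and variability, so negotiate bulk pricing first.

Before switching, run both workflows on about 20 to 30 samples spanning negative, borderline and strong responses, since bead-bound CD8 counts are less certain for weak responses or other beads. Set acceptable bias and responder agreement beforehand, and include a reference donor in every run. Keep existing participants on the original method for their primary endpoint if agreement is marginal.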